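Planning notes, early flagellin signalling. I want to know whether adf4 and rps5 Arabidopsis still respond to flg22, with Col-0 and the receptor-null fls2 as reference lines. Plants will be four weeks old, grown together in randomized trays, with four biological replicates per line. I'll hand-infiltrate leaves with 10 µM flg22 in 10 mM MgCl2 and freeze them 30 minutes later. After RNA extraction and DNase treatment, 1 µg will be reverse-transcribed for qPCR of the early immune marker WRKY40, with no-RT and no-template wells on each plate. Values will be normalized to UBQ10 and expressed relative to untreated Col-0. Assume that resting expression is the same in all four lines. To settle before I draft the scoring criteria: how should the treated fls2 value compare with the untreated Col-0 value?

Treated fls2 will probably read above untreated Col-0, perhaps severalfold or more, although it cannot perceive flg22. Hand infiltration presses, wounds and floods the leaf. Could that alone move the marker? WRKY40 responds rapidly to touch and wounding without needing FLS2, and 30 minutes falls near the peak of that response. The untreated reference escapes this handling, and normalizing to UBQ10 won't remove the difference. A rise over untreated Col-0 could therefore make an unresponsive mutant look responsive.

I'll add 10 mM MgCl2 mock infiltrations for every line, also frozen at 30 minutes, and score flg22 against each line's own mock. That ratio should be near 1 for fls2 and clearly higher for Col-0.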